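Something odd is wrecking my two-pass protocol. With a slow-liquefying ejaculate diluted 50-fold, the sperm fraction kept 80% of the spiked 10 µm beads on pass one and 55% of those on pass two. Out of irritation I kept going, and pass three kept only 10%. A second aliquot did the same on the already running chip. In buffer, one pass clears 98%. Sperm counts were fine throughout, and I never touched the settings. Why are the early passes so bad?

My best bet is residual seminal gel. Even at 50-fold dilution, it may gather at the inner wall and push beads outward while sperm focus normally. The mechanism is unconfirmed, but early passes seem mainly to break up and discard the gel, letting later ones purify.

Plan on four passes at the same flow rate, discarding the inner output each time. Count beads after each pass and check that they return to the inner wall. Each pass roughly halves the volume, so start with enough.

To try for fewer passes, split one diluted sample three ways, adding beads just before each run:

- Run one immediately as your baseline.
- Hold one for the duration of three passes. Improvement implicates time, so liquefy longer, up to 60 minutes at 37°C.
- Pass one gently through a blunt 18-gauge needle about ten times and run it immediately. Improvement implicates shear, so add that step, checking motility and DNA integrity if they matter.

If focusing never recovers, dilute further, prewash or try bromelain liquefaction as in the WHO manual, provided your assay tolerates it.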